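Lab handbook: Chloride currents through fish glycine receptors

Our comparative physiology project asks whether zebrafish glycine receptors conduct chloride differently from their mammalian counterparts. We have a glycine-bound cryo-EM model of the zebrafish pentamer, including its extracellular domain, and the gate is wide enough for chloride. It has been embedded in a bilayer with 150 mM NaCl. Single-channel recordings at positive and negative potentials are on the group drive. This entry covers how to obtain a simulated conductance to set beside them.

The essential job is to relax the receptor before fixing its backbone. Ions may reach the pore mainly through side windows between extracellular subunits. If these are too tight in the cryo-EM model, restraining it preserves a bottleneck that can reduce ion entry severalfold and mimic rectification. For chloride, reduced entry means reduced outward current.

1. Restrain the backbone at 5 kcal/mol/Å² for 5 ns, taper to zero over 20 ns, and run freely for 25 ns. This lets the surroundings settle gently.
2. Run about four 1 µs replicates without voltage or backbone restraints, tethering glycine with distance restraints near 0.25 kcal/mol/Å². Do not shorten this stage, because relaxation can take half a microsecond or more.
3. Follow each domain's RMSD, pore hydration, and the radii of the pore, apical mouth and side windows. Drop frames preceding the plateaus, since they still reflect the starting model.
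4. Select two or more later frames with wet pores and typical windows. Conductance varies between frames, so choose before computing currents.
5. Hold each backbone to its selected frame at 5 kcal/mol/Å² so that voltage cannot distort it. Run the deposited model as a control.
6. Apply 0, ±100 and ±250 mV through E = V/Lz, where Lz is box height. Collect at least three 150 ns runs apiece, and extend them if crossings are rare.
7. Divide net transferred charge by time. Compare the separate inward and outward slopes, and their ratio, with the recordings, because one polarity can agree while the other fails.

For unexplained rectification, count lateral entries, apical entries and ions returning from the vestibule through the pore. Then simulate the membrane domain alone. It overestimates conductance, but loss of rectification implicates the deleted domains. Mutating charges along the route provides a bench test.

Expect incomplete correction. Support is thin and comes from a cation channel, so use the control to judge the benefit here. Reject collapsed frames. Holding only the pore during relaxation is an untested fallback.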